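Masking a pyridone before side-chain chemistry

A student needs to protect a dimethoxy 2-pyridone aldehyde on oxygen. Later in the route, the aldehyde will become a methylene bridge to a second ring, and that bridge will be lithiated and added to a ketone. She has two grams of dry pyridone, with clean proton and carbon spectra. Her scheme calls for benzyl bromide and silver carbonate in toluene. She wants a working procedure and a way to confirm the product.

Silver salts in non-polar solvents usually direct the alkylation of 2-pyridones to oxygen. That preference can reverse with chloromethyl ethyl ether, possibly because chloromethyl ethers react with oxocarbenium character and form labile acetals. With that reagent, one omits silver and starts with diisopropylethylamine in DMF. This student's electrophile is benzyl bromide, an ordinary alkyl halide for which the silver rule is well established, so she should follow her scheme.

1. Suspend a trial portion of the pyridone in dry toluene at about 0.2 M, in a flask wrapped in foil.
2. Add silver carbonate (1 equivalent), followed by benzyl bromide (1.2 equivalents). Work in a fume hood, because the bromide is a strong lachrymator.
3. Stir vigorously under nitrogen at about 60 °C. Follow the reaction by TLC, allowing it to run overnight if necessary.
4. Cool the mixture, filter it through Celite, and rinse the pad with ethyl acetate. Collect the solids as silver waste.
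5. Concentrate the filtrate and record a crude proton spectrum.
6. Purify on silica with hexanes and ethyl acetate. The O-benzyl ether normally elutes well ahead of any N-benzyl pyridone.
7. Record proton and carbon spectra of the purified material, then repeat the reaction on the remaining pyridone.

Routine characterisation is enough to confirm the product. A benzyl methylene carbon on oxygen appears near 68 ppm, whereas one on nitrogen appears at roughly 45–52 ppm. The mass confirms that one benzyl group has been added, although it cannot show where.

The student should expect the O-benzyl ether as the major product. Neither the methoxy groups nor the planned lithiation gives her a reason to change the alkylation conditions. Once the spectra agree, she can proceed to the reduction of the aldehyde.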